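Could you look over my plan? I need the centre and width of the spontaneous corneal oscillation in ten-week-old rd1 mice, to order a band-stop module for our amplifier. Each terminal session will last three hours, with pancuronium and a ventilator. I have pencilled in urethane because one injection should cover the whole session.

Switch to ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally). Urethane pulls the peak down to about 7-8 Hz and leaves it only 1 Hz wide, so you would order the wrong module. With ketamine/xylazine, expect 10-15 Hz, as in isolated retina, and a width near 5 Hz, even on pancuronium and the ventilator. Give 10% ketamine top-ups, starting within the hour, on a schedule established without paralysis. Monitor heart rate continuously and supplement for arousal. The evidence is slim, so buy a tunable module and set it from your own spectra.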